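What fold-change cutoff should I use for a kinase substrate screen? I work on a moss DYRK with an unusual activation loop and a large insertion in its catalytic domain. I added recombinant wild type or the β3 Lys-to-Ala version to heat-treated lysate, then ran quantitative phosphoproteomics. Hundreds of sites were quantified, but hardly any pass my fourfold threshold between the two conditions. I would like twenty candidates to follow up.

Before changing the cutoff, measure what your lysine mutant can do. In a divergent DYRK it may retain roughly half the normal activity. Real substrates would then differ by only about twofold, and your filter would discard them. It is not known how widespread this tolerance is, but your protein is easy to test.

Purify it alongside alternatives altered at the activation-loop tyrosine (to phenylalanine), the atypical loop positions and the catalytic aspartate. Include wild type and a mock preparation. Find a generic substrate that wild type accepts, choose a time within the linear phase, and compare equal enzyme amounts in replicate without saturating the detector. Score each as 100 × (mutant − mock) / (wild type − mock).

If the lysine mutant is clearly above background, repeat the screen against a soluble, stable variant that is close to zero, and pick your twenty from that comparison. Merely relaxing the threshold would admit more noise. Even a strong dominant-negative phenotype would not excuse this check, because partly active kinases can produce one.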